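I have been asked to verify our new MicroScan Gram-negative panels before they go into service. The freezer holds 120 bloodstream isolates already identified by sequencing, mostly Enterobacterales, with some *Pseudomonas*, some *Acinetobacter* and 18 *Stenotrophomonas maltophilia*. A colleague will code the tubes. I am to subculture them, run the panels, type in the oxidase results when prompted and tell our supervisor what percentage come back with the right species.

The part I type in needs some thought. Oxidase goes into the biotype code, so one positive entry can turn *S. maltophilia* into another non-fermenter even if every well is right. That species can read positive with one product and negative with another. Our *P. aeruginosa* and *E. coli* controls are too clear-cut to warn me.

How much could it matter? The accuracy lost is the species' share multiplied by the fraction misidentified through oxidase. My share is 15%, so if a fifth went wrong, I would unfairly take three percentage points off the panel.

My first job is therefore to order another manufacturer's oxidase product and borrow at least ten confirmed *S. maltophilia* from outside my coded set. One strain could easily miss a difference. I will test these and the controls with both products, using the same overnight blood agar cultures and each product's stated reading time.

I will prefer the product that leaves *S. maltophilia* negative while detecting the positive control, and freeze any discordant isolate for checking new lots. Before starting, I will write down that the better-verified product decides disagreements. Both readings go in my records, and the sequencing result must never decide an entry.

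If I have to use a product that gives unexpected positives, I will confirm all its positives with the other, which keeps me blind. Repeating with the same product would only repeat its bias.

After decoding, I will check misidentified non-fermenters with the second product before repeating any panel, then recalculate the biotype with the wells unchanged. Getting the correct species at 85% probability or higher points to the oxidase step. Positives on both products stay, because some strains really are positive.

My report will list products, lots and accuracy before and after retesting, with oxidase errors separated from panel errors. The evidence is thin, the cause unknown and these precautions unvalidated, so I will include our own disagreement rate.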